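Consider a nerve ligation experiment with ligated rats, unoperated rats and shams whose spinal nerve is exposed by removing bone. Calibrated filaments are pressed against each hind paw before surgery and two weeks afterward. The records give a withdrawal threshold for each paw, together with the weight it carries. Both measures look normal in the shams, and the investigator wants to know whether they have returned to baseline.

Each force F evokes some mean response intensity S(F). Threshold fixes only one point on this curve, so surgery can raise the upper portion without altering threshold or ordinary weight bearing.

We therefore need the whole curve. Apply ascending forces from about 0.008 to 100 g, five times each, and average grades of 0 (nothing), 1 (contraction), 2 (withdrawal), 3 (moving away) and 4 (licking or biting).

Let T be the interpolated preoperative force where S equals 1.2. The response beyond threshold is max(S − 1.2, 0), and accumulating it gives

A = ∫ max(S(F) − 1.2, 0) dF,

taken from T to the strongest filament. Fixing these limits and the force scale across sessions excludes formerly innocuous forces.

Subtracting each paw's starting value gives hyperalgesia, H = max(A(endpoint) − A(preoperative), 0). Noise alone makes average H positive, so compare operated-side shams with identically tested naive rats and inspect signed changes. Recovery requires a confidence interval excluding a meaningful sham excess. Reports of lingering sham hyperalgesia conflict, so run this comparison in your own preparation.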